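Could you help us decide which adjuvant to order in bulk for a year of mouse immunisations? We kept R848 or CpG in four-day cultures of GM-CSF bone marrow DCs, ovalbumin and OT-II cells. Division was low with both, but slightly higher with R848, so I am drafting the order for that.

Hold the order, because both agonists probably suppressed division through nitric oxide and PGE2. Repeat with solvent, 40 μM L-NMMA, 10 μM indomethacin and both drugs from setup. Expect substantial recovery only with both, since blocking NO synthase leaves PGE2 active. Divide each response by its own arm's antigen-only value, and measure nitrite and PGE2 in the solvent wells.

Don't automatically buy the rescued winner. Milder suppression and lower mediator levels without drugs may better indicate performance in mice. That relationship is tentative, so compare day-eleven expansion in immunised animals before purchasing.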